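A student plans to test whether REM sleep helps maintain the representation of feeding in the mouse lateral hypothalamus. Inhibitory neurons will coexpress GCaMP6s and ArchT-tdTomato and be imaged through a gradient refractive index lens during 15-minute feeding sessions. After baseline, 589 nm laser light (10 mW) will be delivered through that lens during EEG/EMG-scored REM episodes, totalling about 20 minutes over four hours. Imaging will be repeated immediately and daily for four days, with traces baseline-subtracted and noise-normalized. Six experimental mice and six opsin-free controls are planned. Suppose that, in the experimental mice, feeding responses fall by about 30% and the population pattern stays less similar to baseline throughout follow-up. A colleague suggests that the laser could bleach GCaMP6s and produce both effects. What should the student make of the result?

Let's imagine our conclusion proves wrong although the controls looked fine, and work backwards. Could bleaching be responsible? Noise normalization wouldn't protect us, because dimmer cells give smaller normalized responses, and uneven dimming could shift the population pattern. But GCaMP6s absorbs blue light and almost nothing at 589 nm, so losing anything like 30% is implausible. Blue imaging light can bleach it, but our controls receive that and the same laser exposure. Bleaching or general heating should therefore show up in them too.

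What can those controls not see? They miss anything that requires ArchT. Proton pumping can shift pH and cause rebound firing, but those effects should fade within minutes, far short of four days. They also cannot tell us whether inhibition in another state would do the same, which limits how specific our claim can be.

Provided the controls stay comparatively stable, we should read this as a real, lasting weakening and reorganization of feeding responses after silencing these neurons during REM. Bleaching is very unlikely to explain it. The result supports a role for their REM activity in maintaining the representation, while claiming that REM is uniquely important would need matched silencing outside REM.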